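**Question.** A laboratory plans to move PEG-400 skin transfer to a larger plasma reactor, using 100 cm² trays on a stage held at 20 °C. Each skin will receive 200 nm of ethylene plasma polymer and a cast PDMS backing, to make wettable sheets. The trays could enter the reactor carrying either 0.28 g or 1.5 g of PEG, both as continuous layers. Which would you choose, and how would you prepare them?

**Model answer.** Overheating is the obvious concern in a larger reactor, but the temperature-controlled stage addresses it. What separates the options is the distance between a fragile floating membrane and the floor beneath. A buckled membrane can probably carry a casting only when its lowest folds are grounded, and otherwise breaks and goes under.

At 1.123 g/cm³, the two loads are about 25 and 134 μm deep. In the established process, folds descend some 20–50 μm, and layers deeper than about 50 μm give hydrophobic silicone. The heavier load is therefore likely to give angles near 115°, for which the new reactor would wrongly be blamed.

I would choose 0.28 g, because it falls within the known working depth of 20–30 μm. To obtain it, activate and weigh a tray, flood it with about 10 g of PEG, and let it drain in vacuum, face down at about 35°. Begin with an hour and adjust until 0.22–0.34 g remains. Since another reactor may wrinkle the skin differently, confirm the choice with several depths, the shallowest below half the wrinkle height. A suitable depth should give an unbroken matte skin and low contact angles across the peeled sheet.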